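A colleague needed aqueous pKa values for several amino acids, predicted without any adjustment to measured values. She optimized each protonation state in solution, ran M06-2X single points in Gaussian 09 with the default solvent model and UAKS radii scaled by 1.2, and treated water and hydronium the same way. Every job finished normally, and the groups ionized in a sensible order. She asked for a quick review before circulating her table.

The order may be right, but the values are probably too high, perhaps by two units. Some electron density lies outside the cavity, particularly in anions and zwitterions, and continuum models treat it differently. With these cavities, the default IEF-PCM tends to overestimate pKa, and she has no fitted offset to absorb that.

She should keep her geometries and thermal corrections and repeat all single points, including water and hydronium, using D-PCM with explicit escaped-charge compensation. The route is `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the additional PCM section.

This should lower the root-mean-square error by roughly half a unit to one unit. The gain disappears without the compensation, so she must confirm it in the output, alongside the cavitation, dispersion and repulsion terms. A larger basis would probably push the values back up.

For proton transfer to water, she can then use pKa = ΔG/1.364 − 1.74, in kcal/mol at 298 K with every species at 1 M. Support for these settings is narrow, so she should also check signed errors on known amino acids.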